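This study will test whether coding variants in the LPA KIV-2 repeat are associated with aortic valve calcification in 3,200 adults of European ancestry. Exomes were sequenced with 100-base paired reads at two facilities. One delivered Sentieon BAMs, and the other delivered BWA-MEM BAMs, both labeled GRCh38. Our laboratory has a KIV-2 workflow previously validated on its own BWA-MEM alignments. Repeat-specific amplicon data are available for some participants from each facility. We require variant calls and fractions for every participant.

**Primary processing.** All exomes will be remapped before KIV-2 reads are selected. We will use raw reads where available and otherwise group each entire BAM by read name and convert it to paired FASTQ. Reads will be mapped to the whole genome with our validated aligner, version, options, and reference. A facility will be exempt only if its headers confirm an identical pipeline or a subset processed both ways yields matching calls.

**Rationale.** Direct extraction would inherit each facility's division of reads between KIV-2 and neighboring kringles. Subsequent alignment to one unit neither restores lost reads nor removes misassigned ones. Although Sentieon reimplements BWA-MEM, an apparently equivalent pipeline can cost roughly twenty points of F1. The evidence is sparse and does not distinguish software from settings or reference. A shared aligner name or genome build will therefore not qualify as a match.

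**Subtype assignment.** We will count LPA reads containing a short motif spanning the T allele at KIV-3 exon 1 position 86. Participants exceeding the mean plus two standard deviations of comparably sequenced known noncarriers will be classed as KIV-2B carriers. The marker is imperfect and has been established only in Europeans.

**Extraction and calling.** We will use strict repeat boundaries and retain multimapping reads. Carriers will contribute the whole repeat. For everyone else, we will omit the first-exon region of the KIV-2B unit, the third copy in transcription direction. Extracted reads will be realigned to one unit and called down to a fraction of about 1%, without assignment to individual copies.

**Quality control.** Before association testing, we will calculate F1 = 2TP/(2TP + FP + FN) against the amplicon calls, by facility and subtype. TP, FP, and FN denote true positive, false positive, and false negative calls. We will confirm that KIV-2B variants at exon 1 positions 14, 41, and 86 show similar fractions. Their presence in nearly all participants will prompt an investigation of read assignment.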